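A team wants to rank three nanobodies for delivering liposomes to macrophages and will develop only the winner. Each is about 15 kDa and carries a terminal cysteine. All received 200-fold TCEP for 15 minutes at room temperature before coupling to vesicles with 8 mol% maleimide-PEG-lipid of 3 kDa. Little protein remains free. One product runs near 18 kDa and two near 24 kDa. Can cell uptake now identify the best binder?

Uptake reflects both the binder and its presentation, so ranking requires comparable attachment. Each captured thiol adds one lipid, giving anchors = (product mass − 15) / 3. The candidates thus carry roughly one, three and three. Since the tag provides one thiol, three implies that TCEP opened the buried disulfide. Whether this weakens binding is unproven, but it could distort the ranking.

Remake all candidates using 5 minutes of reduction, or 15 on ice, immediate desalting, and 4 mol% each of maleimide- and methoxy-PEG-lipid. Adjust each until it couples efficiently at about 18 kDa, then compare uptake at matched loading.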